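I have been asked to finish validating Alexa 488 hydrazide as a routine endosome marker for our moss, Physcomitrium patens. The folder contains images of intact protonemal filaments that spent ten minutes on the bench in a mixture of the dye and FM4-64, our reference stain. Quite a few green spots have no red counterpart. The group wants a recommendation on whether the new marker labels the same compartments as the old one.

I can't judge the marker from these images. Both dyes had to cross a wall, which may retain them differently according to size and charge. An ordinary endosome formed before enough FM4-64 arrived would look green only.

I need uptake paused until both are there. I'll chill the filaments for ten minutes, then keep them on ice in both dyes for about 45 minutes, starting with 2 mM Alexa and 10 µM FM4-64. Adding either at warming would bring the delay back. Next come a ten-minute ice-cold wash, a check for no internal spots, and 40 minutes at room temperature.

I'll score double-labelled spots over all green spots per cell, alongside bench-loaded filaments chased equally long. If the disagreement mostly vanishes, it was probably staining or detection. If it stays, I'll load longer until overlap levels off and check sensitivity before calling these different compartments.

These conditions rest on limited work in Chara, and the wall explanation is unproven. I must establish the loading time for moss and confirm that growth resumes after chilling.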